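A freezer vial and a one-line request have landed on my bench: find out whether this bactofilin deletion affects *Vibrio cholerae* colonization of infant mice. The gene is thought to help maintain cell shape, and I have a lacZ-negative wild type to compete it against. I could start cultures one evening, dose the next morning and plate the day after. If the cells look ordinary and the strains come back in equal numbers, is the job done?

The colonies I count will descend from cells that survived entry into the mouse and then multiplied, so the result depends partly on their condition in the dosing tube. My convenient schedule puts only stationary-phase cells in that tube. In infant mice, a *V. cholerae* shape mutant can colonize almost normally from that state and still fall about 50-fold behind when given during exponential growth. A look at the overnight culture won't protect me, because cells that are long, wide and branched while growing can appear normal once they stop.

Perhaps fragile growing cells die on arrival, or perhaps general stationary-phase resistance shelters a mutant with a metabolic problem. Competing both phases works either way, and it costs me a second group of mice.

Here is what I need to do.

1. I will grow the mutant and wild type separately in LB at 37°C, timing things so that overnight and growing cultures are ready together.
2. I will take the growing cultures at an OD600 of about 0.2 to 0.3 and dilute them 1:100 in LB. This is the harvest to organize the morning around. The overnight cultures get a 1:1,000 dilution.
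3. I will combine the strains 1:1 within each phase and plate both mixtures to get their own input ratios.
4. I will gavage each pup with 50 μl of its group's mixture.
5. After 24 hours, I will homogenize the small intestines, plate dilutions and tell the strains apart by lacZ.
6. I will divide each output ratio of mutant to wild type by the matching input ratio, calculate a geometric mean for each phase, and compare the groups with a Mann-Whitney U test.

A clearly lower exponential index will mean that the overnight dose conceals a defect. I am requesting two groups of pups today, and I will call the gene a minor contributor only if both indices are near 1.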